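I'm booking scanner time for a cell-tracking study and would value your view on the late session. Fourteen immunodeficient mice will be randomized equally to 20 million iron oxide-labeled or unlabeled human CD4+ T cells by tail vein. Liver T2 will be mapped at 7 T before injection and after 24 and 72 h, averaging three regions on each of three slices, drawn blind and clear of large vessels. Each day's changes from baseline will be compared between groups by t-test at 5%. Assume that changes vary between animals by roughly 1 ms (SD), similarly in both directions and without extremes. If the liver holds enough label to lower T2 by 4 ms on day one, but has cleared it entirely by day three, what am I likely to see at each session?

With seven mice per group and an SD of 1 ms, the standard error of the difference in mean change is √(2/7), or about 0.53 ms. On 12 degrees of freedom, significance requires a difference of roughly 1.2 ms. A 4 ms drop is about 7.5 standard errors, so you would almost never miss it.

By day three, the true difference is zero. Could the earlier result carry over because you rescan the same animals? The sessions share a baseline, so their errors may be correlated, but randomization means that this favors neither group. Both groups also received cells, leaving no systematic difference once the iron has gone.

At 24 h, expect T2 to fall about 4 ms more in the labeled group, give or take roughly 1 ms, with p very likely below 0.001. At 72 h, expect overlapping groups with means within about 1 ms of each other and no significant difference, apart from the one-in-twenty chance of a false positive.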